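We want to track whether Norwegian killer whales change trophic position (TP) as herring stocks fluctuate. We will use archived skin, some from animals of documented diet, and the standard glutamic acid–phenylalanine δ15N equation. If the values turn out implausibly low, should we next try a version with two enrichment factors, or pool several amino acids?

Both alternatives still import their step sizes from other animals. Elaborating a calibration does little if it continues to expect more change per step than your material delivers.

In this skin, Glu − Phe grows too slowly for the standard equation, apparently in part because phenylalanine also rises. Both of your alternatives fall short too, and a real dietary shift could look trivial.

Try proline next: TP = 1 + (Pro − Phe − 3.1)/4.5. It yields believable values in this population, but findings differ among labs and species can be misordered. Verify that your documented whales land near one plus their diet-weighted mean prey TP, and restrict the series to one population's skin. Small shifts may escape TP, and threonine is no reliable rescue. Look for those by clustering multi-amino-acid profiles and labelling the clusters with known feeders.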